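Fitting an electron paramagnetic resonance spectrum can reveal how fast an electron hops between two sites in a molecule. If hidden proton couplings are represented by a fixed line width, although hopping actually averages them, the simulation is too broad and the fitted rate may rise to compensate.

Similarly, enzymologists estimate a polymerase's nucleotide affinity from a simple saturation curve. During slow mismatch extension, the curve can fit beautifully while making binding look too weak, possibly because it omits a second nucleotide that speeds the reaction. In both cases, an unmodelled process may be contaminating a fitted number.

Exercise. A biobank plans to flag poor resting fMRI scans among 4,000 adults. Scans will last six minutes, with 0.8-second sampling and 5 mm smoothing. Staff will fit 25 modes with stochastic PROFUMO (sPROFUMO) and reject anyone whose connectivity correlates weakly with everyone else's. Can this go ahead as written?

Solution. Not yet. Allowing one time course per broad network is an untested simplification, like the fixed width or the single binding site. The connections, like the rate and the affinity, must accommodate what it leaves out. Merged subcomponents probably generate false edges peculiar to each person, so good scans could be rejected.

In cohorts this large, sPROFUMO connectivity becomes sparser and far more similar across people at 100–150 modes, even from six minutes of data. The broad networks persist, joined by overlapping modes for their subcomponents. Add fits at 100 and 150, and tally usable group and subject modes, because classic PROFUMO can retain just 40 or so and sPROFUMO alone may not cure that. Before setting a rejection threshold, recompute connectivity without the group prior, which could make poor scans look typical.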